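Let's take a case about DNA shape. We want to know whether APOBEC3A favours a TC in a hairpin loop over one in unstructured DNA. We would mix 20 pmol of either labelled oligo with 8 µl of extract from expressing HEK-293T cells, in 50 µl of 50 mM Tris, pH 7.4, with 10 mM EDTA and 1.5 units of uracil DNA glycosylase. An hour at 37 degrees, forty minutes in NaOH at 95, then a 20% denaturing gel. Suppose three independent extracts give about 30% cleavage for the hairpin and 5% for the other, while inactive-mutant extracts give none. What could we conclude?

If I later found that this experiment had given the wrong answer, where would I look? The inactive mutant shows that cleavage needs APOBEC3A catalysis, which deals with nucleases, endogenous deaminases and alkali damage. But it gives zero on both oligos, so it cannot show whether the two are equally accessible, or equally well reported once deaminated.

I would first suspect the conversion of uracil into a break. To invent a sixfold preference, the glycosylase and alkali would have to miss about five of every six uracils in the unstructured oligo. Yet single-stranded DNA is an excellent glycosylase substrate, the enzyme works in EDTA, and forty minutes in hot NaOH is ample to break abasic sites. If either uracil is harder to remove, it is the one in a tight loop, which would make me underestimate the preference.

Next I wonder whether extract proteins such as RPA could coat the unstructured oligo and leave the hairpin exposed. They would have to hide most of 20 pmol. As a rough estimate, 8 µl of ordinary extract holds tens of micrograms of protein and around a picomole of RPA. Some shielding is possible, but it is unlikely to explain this gap.

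Finally, the oligos might differ in the bases around the TC, which APOBEC3A also senses. Matching these is the normal design, and I would only need to confirm it from the sequences.

I would therefore conclude that APOBEC3A favours the TC in this hairpin loop over the unstructured one, giving about sixfold more product under these conditions. Allowing for substrate depletion with first-order kinetics, that is roughly a sevenfold difference in rate. The size of the preference applies to this pair of oligos, since other loop lengths and TC positions may behave differently.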